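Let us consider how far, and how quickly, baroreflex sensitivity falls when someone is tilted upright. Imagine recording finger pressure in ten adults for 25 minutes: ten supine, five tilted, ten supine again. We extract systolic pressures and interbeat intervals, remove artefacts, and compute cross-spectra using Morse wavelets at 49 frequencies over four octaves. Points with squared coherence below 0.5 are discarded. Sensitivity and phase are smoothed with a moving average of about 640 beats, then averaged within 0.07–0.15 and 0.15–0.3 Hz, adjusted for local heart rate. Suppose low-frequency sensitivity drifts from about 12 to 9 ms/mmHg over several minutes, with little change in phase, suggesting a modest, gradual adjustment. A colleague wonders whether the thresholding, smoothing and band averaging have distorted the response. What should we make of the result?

We can accept that sensitivity probably falls, but we cannot call the fall modest or gradual. A larger, abrupt drop would give much the same trace.

The cause is the smoothing. At ordinary heart rates, 640 beats span roughly eight to eleven minutes, whereas the tilt lasts five. If we assume an upright rate of 80 to 85 beats per minute, the tilt supplies only about 400 to 425 beats, so even the best-placed window draws a third of its data from supine periods. An apparent fall of 3 ms/mmHg would then correspond to a true fall of roughly 4.5 to 5, taking us to around 7. The same window turns an instantaneous step into a ramp lasting minutes and, if centred, starts that ramp before the table moves. Any phase change is diluted too, so we cannot trust its apparent stability.

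Band averaging matters less, since it pools frequencies without spreading them over time. The coherence threshold could add to the dilution if it removes more upright than supine points, which we can check by counting them.

We should reanalyse the recordings, estimating the size of the fall from separate, settled supine and tilted segments, and its course with a window of roughly 30 to 60 seconds. Even then, a wavelet near 0.1 Hz needs several ten-second cycles, so we will not resolve changes faster than a few tens of seconds.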